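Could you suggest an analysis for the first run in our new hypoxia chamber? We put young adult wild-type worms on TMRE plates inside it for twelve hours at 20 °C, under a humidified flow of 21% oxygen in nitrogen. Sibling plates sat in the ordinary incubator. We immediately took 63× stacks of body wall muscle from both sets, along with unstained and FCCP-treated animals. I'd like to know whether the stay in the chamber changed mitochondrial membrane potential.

A standard TMRE intensity comparison will do. The analysis needs extra care after severe hypoxia, when mitochondrial protein aggregates form and take up TMRE as bright puncta that can conceal depolarization. Your gas was 21% oxygen, essentially the same as room air. Both groups were therefore normoxic, a condition in which those puncta are rare, and you can measure the whole mitochondrial mask.

1. Confirm that the groups shared the same dye batch, loading time, laser power and detector gain, and that the images are unsaturated. Matching these matters most here, because a difference in any of them can look like a change in potential.
2. Code the filenames so that you are blind to treatment, and choose comparable muscle regions at similar depths.
3. Measure a constant background in the unstained animals and subtract it from every image.
4. Segment the muscle mitochondria in individual in-focus slices. Use one permissive rule throughout so that faint mitochondria stay in, and look over the overlays to see that they follow the network and avoid the gut.
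5. Calculate the mean intensity inside the mask, pooling slices and fields to give one value per worm.
6. Divide each value by the average for that day's incubator controls. Plot the individual worms and report the group difference with its confidence interval.
7. Check that FCCP collapsed the mitochondrial signal, which supports reading your intensities as a relative measure of potential.
8. Repeat the run on separate days, since worms on one plate share whatever happened to that plate.

A reproducibly lower value in chamber animals would suggest depolarization, provided dye loading was comparable. In that case, check the chamber's actual temperature and whether the gas flow dries the agar. A ratio near one with a narrow interval would mean that the enclosure and flow have little effect on this readout.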